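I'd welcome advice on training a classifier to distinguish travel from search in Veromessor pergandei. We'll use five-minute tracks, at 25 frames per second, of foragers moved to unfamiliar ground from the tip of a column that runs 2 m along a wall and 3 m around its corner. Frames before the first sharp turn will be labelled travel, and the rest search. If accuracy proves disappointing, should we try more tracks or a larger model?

Consider where the labels come from. One event divides your two classes, yet that event can occur within the first class, since travel along a cornered path involves turning. A boundary drawn that way can fall early in track after track, and more examples simply repeat the error.

Your wall gives the ants two bearings to follow. After displacement, this species can change from one to the other without scent marks or recognisable views, probably because its path integrator has reached a certain state. The whole second run would then be labelled search. A classifier that correctly called it travel would be penalised, and you might discard it for being right.

I would relabel before doing anything else. Break the tracks at every turn of more than 60° that is kept up for at least 20 cm, and take each piece's heading from its own starting point. Use a Rayleigh test across ants on the second pieces, then the third. Where there is a common direction and its 95% confidence interval matches the inner leg's inbound bearing, label that piece travel. Set aside directed pieces that match nothing as unexplained. Don't place the switch by the measured distance to the corner, because ants may turn after only 40–80% of it. Start the search label where headings become scattered, and retrain the same model.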